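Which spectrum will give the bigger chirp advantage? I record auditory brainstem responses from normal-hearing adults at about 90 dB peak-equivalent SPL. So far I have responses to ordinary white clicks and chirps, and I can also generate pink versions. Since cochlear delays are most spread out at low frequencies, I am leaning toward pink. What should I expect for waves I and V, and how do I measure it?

Best answer: Expect more benefit from white, even for wave V. Besides realigning responses, a loud chirp shrinks the basal ones. Intense low frequencies also excite the base, and the chirp probably separates that drive from the base's own high-frequency drive. Pink weighting deepens this loss without improving the percentage apical gain. Wave I depends more on the base, so it may gain nothing with pink.

To measure this, match each click and chirp in magnitude spectrum and energy. Record both in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses to obtain bands. You need real chirp recordings, because shifted click responses cannot show the loss.

Align click and chirp waveforms within each band. Integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V. Calculate 100 × (chirp − click)/click, bootstrapping over participants. Negative basal values indicate something beyond synchronization. The evidence is limited, so check that your bands account for your broadband result.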